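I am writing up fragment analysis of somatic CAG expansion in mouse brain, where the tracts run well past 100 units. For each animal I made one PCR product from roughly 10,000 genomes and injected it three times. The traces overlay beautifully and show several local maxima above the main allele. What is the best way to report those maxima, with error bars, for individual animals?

Your overlays show that the instrument is consistent, but all three injections inherit whatever happened in one tube. A new amplification can put the maxima elsewhere and alter their heights, possibly because only a small fraction of your templates contributes. This has not been widely characterized, so check it with about eight PCRs on each of a few DNAs.

From that pilot, take the standard deviation s, choose an acceptable standard error d, and calculate (s/d)². Run that many independent reactions for every animal, with three to five as a provisional minimum. Keep the products separate.

Divide each trace by its total area and model the envelope with Gaussians until about 98% is covered, using early tail DNA for baseline width. Call two components the same only when they lie much closer together than neighboring peaks do.

Your error bars should be the between-PCR standard deviations of position, height and area. Beside each mean, state how many reactions contained the peak, and flag unreliable ones. Should few maxima recur, present each animal's average trace and expanded fraction.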